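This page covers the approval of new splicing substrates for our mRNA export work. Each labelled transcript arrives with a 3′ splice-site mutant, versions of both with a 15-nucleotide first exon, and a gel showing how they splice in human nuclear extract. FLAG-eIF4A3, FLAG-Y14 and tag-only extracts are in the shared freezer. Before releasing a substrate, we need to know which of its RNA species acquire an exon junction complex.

1. Splice for about two hours with each tagged extract already present, because these subunits scarcely exchange later.

2. Keep an input sample and halve the remainder. Omit crosslinking, since MAGOH–Y14 already latches eIF4A3 onto RNA.

3. Immunoprecipitate one half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. This reference can overstate deposition because eIF4A3 also associates loosely with splicing complexes.

4. For the other half, add 1% Empigen BB to binding and all washes. This is the deciding step. Loose association disappears, while the latched complex survives, so even indirectly bound Y14 retrieves mRNA.

5. Digest with proteinase K, extract and run beside 12% input. Compute 0.12 × (bead signal − tag-only signal)/input signal for both halves, because detergent losses must be measured for each substrate.

6. Accept species that both baits retain in Empigen. Stalled short-exon RNA lacks a deposition site, so it should appear only with eIF4A3 without Empigen, confirming that the wash discriminates.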